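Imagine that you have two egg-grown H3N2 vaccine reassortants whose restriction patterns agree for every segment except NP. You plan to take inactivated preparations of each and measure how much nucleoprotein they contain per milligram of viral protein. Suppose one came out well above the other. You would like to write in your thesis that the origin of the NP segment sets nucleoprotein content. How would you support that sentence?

A restriction digest reads only a few sites, and nearly all egg-grown vaccine reassortants carry amino acid changes relative to their parents, probably selected in the eggs. Occasionally, sequencing also shows both parents' versions of a segment that the digest assigned to one. So your two stocks may differ in much more than NP.

Take the passages you measured, take the real parents from your freezer, and sequence all eight segments. Write down each substitution. Then open the Sanger traces and go to the positions where the parents disagree. Do you see both bases at several of them along one segment? That sample is mixed. Extract again and repeat with a no-template control. If it stays mixed, your first move is to try plaque purification, then type and measure several subclones.

Would agreement among subclones finish the job? No, because they inherited the same mutations. You also want reassortants from other crosses, sequenced because those often share changes as well. If nucleoprotein content follows NP across these verified clones, write your sentence. If it doesn't, report only that the two stocks differ.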